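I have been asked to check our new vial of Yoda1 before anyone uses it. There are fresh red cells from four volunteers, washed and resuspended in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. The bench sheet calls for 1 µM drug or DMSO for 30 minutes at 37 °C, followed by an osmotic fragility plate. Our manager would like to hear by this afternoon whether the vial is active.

Is half an hour long enough to judge it? It would be too short in RPMI with Albumax, where this dose takes around 6 hours to produce measurable water loss, probably because calcium is low. I could reject a perfectly good vial that way. These cells, though, are in plain saline with 2 mM calcium, where dehydration shows within 30 minutes. I will follow the sheet as written.

After incubation, I will transfer 10 µL of each suspension into 250 µL of each hypotonic dilution, wait 5 minutes, spin, and read the supernatants at 415 nm. A four-parameter sigmoid will give me C50, the tonicity at which lysis is half-maximal. For each volunteer, I will subtract the DMSO value from the Yoda1 value.

Consistently negative differences will mean that the vial is active. If the curves coincide, I will take that seriously and check my stock dilution, the saline series and the compound itself. There is no reason to book an overnight incubation, and I can report today.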